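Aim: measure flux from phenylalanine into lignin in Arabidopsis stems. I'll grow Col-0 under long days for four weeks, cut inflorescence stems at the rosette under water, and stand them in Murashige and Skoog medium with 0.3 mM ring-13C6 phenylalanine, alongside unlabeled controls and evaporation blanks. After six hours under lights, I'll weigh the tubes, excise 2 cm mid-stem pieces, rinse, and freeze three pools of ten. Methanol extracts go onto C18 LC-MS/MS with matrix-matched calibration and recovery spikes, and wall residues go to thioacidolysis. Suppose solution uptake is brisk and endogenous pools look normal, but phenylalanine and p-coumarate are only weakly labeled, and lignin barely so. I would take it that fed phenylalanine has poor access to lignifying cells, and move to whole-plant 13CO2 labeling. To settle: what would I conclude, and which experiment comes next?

Brisk uptake shows that water moved through the stems, but it does not show how far the phenylalanine traveled with it. Your evaporation blanks and underwater cuts make false uptake or blocked vessels unlikely. Normal endogenous pools argue against gross metabolic failure, and the calibration and recovery spikes make analytical loss a poor explanation, particularly since labeled and unlabeled forms should be lost together.

Barely labeled lignin says little by itself, because six hours of deposition is diluted by days of existing polymer. The weak labeling of phenylalanine and p-coumarate is more informative, as those pools should turn over much faster. Unlabeled stores in pith and cortex could dilute them, but the simplest reading is that little tracer reached the piece you sampled.

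That piece lies well above the cut. Living cells beside the xylem withdraw amino acids from the passing sap, and the lignifying lower stem is a strong phenylalanine sink. As a rough estimate, 100 microliters of uptake would supply only 30 nanomoles, enough for about five micrograms of lignin. The first few centimeters could plausibly consume most of that while the water continued upward. Weak mid-stem labeling could therefore arise precisely because lignifying cells lower down use fed phenylalanine very well. None of your controls distinguishes this from poor access.

Whole-plant carbon dioxide labeling would not resolve that question. It also labels sugars and many intermediates, giving complicated isotope patterns and a harder flux calculation, so it is an expensive response to what may be a sampling problem.

I would conclude only that little label was present at mid-stem, with a substantial risk that it was depleted on the way. Next, repeat the same feeding with one change: analyze consecutive rinsed segments from the cut end upward, including the basal 2 cm. Strong basal labeling of p-coumarate, with incorporation into lignin, would justify measuring flux there. I think that gradient is likely, and I am confident that switching methods now is premature.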